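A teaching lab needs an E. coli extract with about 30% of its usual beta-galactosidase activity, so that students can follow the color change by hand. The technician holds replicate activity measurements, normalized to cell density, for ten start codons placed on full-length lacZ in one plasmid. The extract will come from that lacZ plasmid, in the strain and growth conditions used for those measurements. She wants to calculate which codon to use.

Divide each codon's blank-corrected activity by that of the standard start, and choose the ratio nearest 0.30. The justification follows from what the assay measures.

Write activity per cell as A(c, g) = K(g) × T(c, g). Here T is the initiation rate for codon c on gene g, and K collects factors treated as constant across codons, such as activity per enzyme molecule. Dividing by the value for the standard start s cancels K:

R(c, g) = T(c, g)/T(s, g).

The gene does not cancel, because its coding region can influence folding and alternative initiation. For another gene h, R(c, h) may differ severalfold and put the codons in a different order. Tuning h would require randomizing its start and screening its own output.

Here the measured gene and the intended gene are both full-length lacZ, with plasmid, host and conditions unchanged. Thus h = g, and the recorded ratio is the one required, within replicate error. The technician can take the closest variant, prepare the extract and time one reaction as usual.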